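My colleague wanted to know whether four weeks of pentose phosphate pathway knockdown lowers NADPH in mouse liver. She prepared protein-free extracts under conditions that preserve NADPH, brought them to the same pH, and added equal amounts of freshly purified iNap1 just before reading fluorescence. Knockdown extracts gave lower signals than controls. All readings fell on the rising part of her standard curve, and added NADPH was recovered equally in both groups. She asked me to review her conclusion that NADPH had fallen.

Most people would convert the readings with the standard curve and compare groups, and that is right here. Dimness can mislead when a sensor is expressed for days or weeks in tissue with impaired redox metabolism, where it may stop fluorescing altogether. Her sensor was added fresh and never spent time in those livers. She should subtract blanks, read concentrations from the curve, correct for dilution and tissue mass, and compare genotypes with each mouse as one replicate. The lower signal can be read as less NADPH.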